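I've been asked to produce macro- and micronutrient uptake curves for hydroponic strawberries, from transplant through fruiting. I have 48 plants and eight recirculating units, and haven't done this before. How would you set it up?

Measure what disappears from each reservoir weekly, and check the totals against whole-plant analyses at the start and end. That gives you eight replicate curves without sacrificing plants along the way. Using one cultivar, take eight representative plants at transplant for starting nutrient content, then put five in each unit.

Use water culture or bare channels, since substrate holds nutrients, with about 20 L per unit, covered and aerated. A reasonable feed, in mg/L, is 100 N (mostly nitrate), 30 P, 150 K, 80 Ca, 25 Mg and 35 S, plus standard micronutrients, in RO water. Aim for pH 5.8, days around 22 °C and nights around 14 °C. Hand-pollinate if you have no bees.

Top up with RO water and replace the solution weekly. Sample after filling and again before draining, always mixed and at the same volume mark. Apparent uptake is starting volume times concentration, plus additions including pH acid, minus final volume times concentration. Divide by plant number and plot both weekly and cumulative uptake, marking flowering, fruit set and picking.

Sixteen weeks means about 150 solution samples if all units are filled from one batch and share a starting sample. Order ICP plus separate nitrate and ammonium tests, since ICP doesn't cover nitrogen. Two-week intervals halve the cost and suit small plants. Adjust volume or interval to get roughly 20 to 30% nitrogen and potassium depletion, because small changes vanish in analytical error.

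Collect all fruit, runners and dead leaves by unit, and finally separate the plants into roots, crowns, leaves and fruit. Dry at 65 °C, weigh and analyze, including total nitrogen. Macronutrient gains within about 15% of solution losses are reassuring.

Trust tissue more for micronutrients, because iron and manganese can leave solution without entering the plants and the others change very little. If those curves are essential, build them from dry mass times tissue concentration. Harvest one plant per unit at flowering, green fruit and first picking, leaving two for the end. Keep spacing similar as you thin.

Label any manganese curve from solution alone as an upper bound on uptake, even with chelate at pH 5.8. The share missing from the plants, roots included, varies between systems from none to over half and can change with growth stage. It's uncertain for strawberries, so check against your tissue totals and apply no fixed discount.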